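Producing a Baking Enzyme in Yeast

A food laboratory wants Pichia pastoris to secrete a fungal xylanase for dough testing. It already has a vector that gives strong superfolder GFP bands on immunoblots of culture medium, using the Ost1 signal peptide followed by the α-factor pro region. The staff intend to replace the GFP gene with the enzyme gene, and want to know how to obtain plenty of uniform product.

Build three versions, using Ost1 alone, the existing hybrid and the complete α-factor leader. Immunoblot medium and cells from single-copy integrants, and check cleavage by size or mass spectrometry, since the most abundant product may be incompletely processed.

GFP cannot choose the winner for you. The pro region mainly rescues its posttranslational entry into the endoplasmic reticulum, which cotranslational Ost1 makes unnecessary. The hybrid serves GFP well in Pichia, yet trails Ost1 alone in wild-type Saccharomyces cerevisiae, where Vps10 diverts more to the vacuole. Rankings differ among laboratories and proteins, so trust your own comparison.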